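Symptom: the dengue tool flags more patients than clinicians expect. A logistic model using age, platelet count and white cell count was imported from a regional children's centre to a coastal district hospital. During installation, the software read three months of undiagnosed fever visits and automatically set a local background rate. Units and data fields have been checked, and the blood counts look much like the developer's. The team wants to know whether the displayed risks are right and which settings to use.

Likely cause: the background rate was inferred without diagnoses. Automatic routines commonly use expectation-maximisation or confusion-matrix inversion, which suppose that only the proportion of cases changes between hospitals. If coastal patients with other fevers have slightly lower platelets, the software can count that as extra dengue. A score shift of a few hundredths can move the estimate by around ten percentage points. A narrow bootstrap interval offers no protection, because every resample carries the same bias.

Remedy: replace the rate with a laboratory-confirmed one. Step 2 matters most.

1. Exclude ages absent from training. A children's model may rank adults little better than chance, and no rate setting will cure that.
2. Find the confirmed dengue fraction π. Use current laboratory records if they represent all eligible fever visits. Otherwise, test a random selection, including low scorers. For a 95% margin d, the sample size is 3.84π(1 − π)/d², so about 400 patients give ±5 points.
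3. Label the output as uncalibrated while results are pending. The average unadjusted prediction is a stopgap only, as it is pulled towards the developer's rate and can miss badly either way. Try low and high plausible rates to see which decisions change, treating the automatic figure as just one scenario.
4. Return to each original prediction p and compute logit(q) = logit(p) + logit(π) − logit(t). Here q is the corrected risk, t is the training prevalence, and logit(x) = ln[x/(1 − x)].
5. Plot calibration and calculate deviance for both p and q, ideally in confirmed patients not used in step 2. If q still fits poorly, regress diagnosis on logit(p) with a new logistic intercept and slope, or retrain.
6. Pick the alert threshold from local sensitivity and specificity.

Repeat the sampling seasonally. Experience is limited to Southeast Asian cohorts, so let your confirmed results tell you the size and direction of the error.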